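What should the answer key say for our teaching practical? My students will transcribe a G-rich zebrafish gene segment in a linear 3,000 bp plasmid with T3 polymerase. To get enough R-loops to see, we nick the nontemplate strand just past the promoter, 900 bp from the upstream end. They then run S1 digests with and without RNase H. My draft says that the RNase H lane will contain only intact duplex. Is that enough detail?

That lane may actually show the most breakage. The nick lets the displaced strand peel away and fold, apparently into hairpins. Removing the RNA then uncovers template DNA, which S1 cuts. Have students add both enzymes together and look for a sharp 900 bp band, a smear around 1,900–2,000 bp and plenty of full-length DNA. Include unnicked and untranscribed controls, with an S1 dose that barely cuts a bare nick. Run it yourself before writing the key, since the evidence covers one GC-skewed region and your flap might simply reanneal.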